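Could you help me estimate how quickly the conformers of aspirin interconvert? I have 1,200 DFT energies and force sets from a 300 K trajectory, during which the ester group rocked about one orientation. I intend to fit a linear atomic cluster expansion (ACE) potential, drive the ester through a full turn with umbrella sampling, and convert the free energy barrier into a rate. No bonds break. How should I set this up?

Most people would subtract the mean energy, fit, and launch the umbrella windows once test errors looked good. But your rate depends exponentially on a barrier you never sampled. ACE interactions vanish as atoms separate, so centering makes free atoms as stable as aspirin. That can reshape even a bonded torsion, replacing its barrier with a drop, despite slightly better test errors.

1. Calculate each element's isolated-atom energy E0(Z), using its ground spin state and your DFT settings.
2. Fix the one-body terms there. Fit forces together with E_total − Σ N_Z E0(Z), where N_Z counts atoms of element Z. Allow no centering or intercept.
3. Compare the ester rotation with a DFT scan, strengthening smoothness regularization if false dips appear.
4. Check a fresh scan, run the windows, and recompute snapshots near the barrier with DFT.

Those checks matter because direct evidence for this reference choice is limited, and a sensibly shaped barrier can still be too high. If the snapshots disagree, add barrier geometries and refit before quoting a rate.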